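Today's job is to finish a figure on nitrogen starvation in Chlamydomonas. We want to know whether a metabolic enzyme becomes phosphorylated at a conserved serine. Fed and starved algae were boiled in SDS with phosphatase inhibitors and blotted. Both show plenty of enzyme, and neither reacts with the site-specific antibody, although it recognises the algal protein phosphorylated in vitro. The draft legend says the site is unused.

I cannot sign off that legend yet. Every algal lane shares one preparation, and boiling cells in SDS can leave a protein detectable while its phospho-signal vanishes. Inhibitors do not exclude this, nor does a control pipetted straight onto the gel. The precedent is thin and comes from yeast, so I have to find out directly whether it applies here.

What I need is two snap-frozen pellets from each culture. I will boil one as before and break its twin with glass beads in cold Triton buffer containing fluoride, EDTA, and protease inhibitors. That lysate goes into loading buffer, with half left unheated and half given five minutes at 95°C. Equal protein from all three goes on the same blot for both antibodies.

If only the unheated half shows a band, I drop heating. If both bead halves show it, something else about the hot extraction is suspect. Any band must pass specificity checks, including phosphatase treatment. If everything stays blank, I will spike phosphorylated protein in before lysis to check recovery, and only then consider enrichment.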